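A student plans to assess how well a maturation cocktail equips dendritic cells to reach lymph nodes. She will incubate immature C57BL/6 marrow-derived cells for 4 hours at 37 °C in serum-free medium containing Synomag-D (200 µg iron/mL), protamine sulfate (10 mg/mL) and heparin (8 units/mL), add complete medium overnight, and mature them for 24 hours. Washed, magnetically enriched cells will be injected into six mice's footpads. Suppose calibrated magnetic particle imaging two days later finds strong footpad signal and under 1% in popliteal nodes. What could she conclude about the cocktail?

Migration requires living cells, and 10 mg/mL protamine is roughly a hundred times usual labelling concentrations. Protamine is a membrane-damaging polycation, and 8 units/mL heparin neutralizes only about 0.08 mg/mL. Four serum-free hours would probably kill most cells before they met the cocktail. Magnetic enrichment also collects iron-laden dead cells and aggregates, and imaging detects iron regardless of viability, so a bright footpad with little nodal signal is expected however good the cocktail is.

She could therefore conclude nothing about the cocktail. She should check whether 10 mg/mL was the stock concentration, titrate protamine from tens of µg/mL, confirm viability, and repeat alongside labelled cells given no cocktail.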